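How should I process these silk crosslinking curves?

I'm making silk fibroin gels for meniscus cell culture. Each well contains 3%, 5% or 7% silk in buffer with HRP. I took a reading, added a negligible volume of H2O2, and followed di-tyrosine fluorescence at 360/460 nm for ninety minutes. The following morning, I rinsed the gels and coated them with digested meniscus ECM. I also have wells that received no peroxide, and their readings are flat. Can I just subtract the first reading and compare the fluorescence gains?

Subtract each well's own pre-peroxide reading, giving S(t) = F(t) − F(0). That is the right treatment for these data. Your peroxide addition barely changed the volume, so the first reading is a valid baseline, and your flat controls give you no drift to correct.

Extra care is needed when decellularized ECM is in the well during the reaction. HRP and peroxide together can lower its background fluorescence for about ten minutes, a loss that neither an initial reading nor a no-peroxide well captures. In that case, you would run ECM alone with both reagents, zero it at its minimum, and compare blends with the sum of their components.

Your ECM went on the morning after the measurements ended, so it cannot have affected them.

Go ahead and average the subtracted replicates at each silk concentration, plot them with their spread, and compare the rises and plateaus. Keep reagent doses and reader settings the same across the comparison. Report the results as relative di-tyrosine fluorescence, and use a mechanical test if you also need stiffness.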